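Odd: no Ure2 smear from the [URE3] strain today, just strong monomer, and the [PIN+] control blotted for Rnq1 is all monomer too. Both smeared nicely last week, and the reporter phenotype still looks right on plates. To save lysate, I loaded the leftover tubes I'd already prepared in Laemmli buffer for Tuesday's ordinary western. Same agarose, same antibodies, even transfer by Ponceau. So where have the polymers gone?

Your polymers were most likely dissolved when those tubes were boiled for Tuesday's western. Ure2 and Rnq1 polymers survive 2% SDS at room temperature, but boiling breaks them down to monomer. Losing both smears, with good transfer and an unchanged phenotype, fits sample preparation much better than prion loss.

Heated tubes can't be rescued, so use unheated lysate or make more:

- Add sample buffer to a final 0.5x TAE, 2% SDS and 5% glycerol, with bromophenol blue.
- Leave it for 5 to 10 minutes at room temperature, then load the same amount as last week.
- Split the [PIN+] sample and heat half at 95 °C for 5 to 10 minutes. A smear in only the unheated half confirms the explanation.

If Tuesday's tubes were never heated, the next suspect is days of storage in SDS, which the same fresh preparation fixes. Also check whether that lysate had a harder clearing spin, since this can pellet polymers. About 2 minutes at 500 to 1,000 g is enough. Should fresh, gently cleared samples still give only monomer, remake the buffers and keep the gel cool during the run.

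To save lysate in future, snap freeze small aliquots without SDS, and take the SDD-AGE portion out before boiling anything.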